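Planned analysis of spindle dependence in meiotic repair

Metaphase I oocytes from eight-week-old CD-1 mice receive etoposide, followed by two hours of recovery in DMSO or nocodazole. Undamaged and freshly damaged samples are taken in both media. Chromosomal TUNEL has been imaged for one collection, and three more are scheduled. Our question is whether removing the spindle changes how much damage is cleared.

Damaged bivalents recovering without microtubules become disorganised and can give less TUNEL signal than repairing controls although damage persists. We will therefore score cruciform shape and SMC3/SMC4 axes first, interpreting reduced fluorescence in disorganised groups as probable under-detection. Validation will use oocytes damaged and then recovered in nocodazole, because the disruption needs both treatments and can escape drug-only and immediate controls.

Remaining collections will include comet assays, which bypass the suspected enzyme-access problem. Each assay and replicate will yield (recovered − undamaged)/(freshly damaged − undamaged). Any claim of enhanced repair will require comet agreement.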